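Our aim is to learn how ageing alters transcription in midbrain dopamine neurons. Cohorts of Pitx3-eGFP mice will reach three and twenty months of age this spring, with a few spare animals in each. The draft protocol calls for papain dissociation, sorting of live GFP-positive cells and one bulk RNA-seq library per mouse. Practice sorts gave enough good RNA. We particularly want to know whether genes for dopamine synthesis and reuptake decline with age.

We will replace the GFP-only pools, because they cannot distinguish reduced expression from a changed cell mixture. Pitx3 also labels neurons low in dopamine transporter (Dat, or Slc6a3), roughly half of them non-dopaminergic. Isolation can take this group from about one labelled cell in ten to more than one in two. If recovery varies with age, dopamine genes could appear to decline without changing in any neuron.

1. Our target will be classical, Dat-high dopamine neurons. We will state that this excludes Th-positive, Dat-low subtypes.

2. In spare animals of each age, we will count overlap of GFP, TH and Slc6a3 in sections spanning the midbrain. These must include the midline, near which most Dat-low cells lie.

3. We will require evidence of identity beyond GFP. Bulk sorting would need live, nucleated singlets positive for both GFP and a Dat-Cre-driven red reporter. Our cohorts lack that reporter, so we will index-sort and sequence single cells.

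4. We will sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3 and test age effects on those sums. Dat-low clusters will remain separate. GFP brightness will become a gate only if the index data show that it separates the groups.

5. Purity will be scored per cell, since even a badly mixed pool shows Th enrichment. We will look for Th-negative cells expressing Nxph4 and Slc17a6, or Gad2 and Slc32a1. Those markers will not disqualify Th-positive cells.

6. At each age, we will calculate every group's relative recovery as [s/(1−s)]/[t/(1−t)], where s is its sorted fraction and t its tissue fraction. Abundances, and weights for any combined profile, will come from tissue. If losses are severe, we will consider sequencing nuclei and repeat this comparison.

The size of the bias is not well established, so only our own counts will enter the calculations.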